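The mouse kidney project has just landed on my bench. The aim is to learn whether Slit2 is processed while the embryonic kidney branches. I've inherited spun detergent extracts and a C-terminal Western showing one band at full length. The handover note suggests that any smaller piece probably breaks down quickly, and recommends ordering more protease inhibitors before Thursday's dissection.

I can't infer breakdown or lack of cutting from this lane, since the piece might have sedimented with matrix. Fly labs disagree, for unknown reasons: Slit's C-terminal fragment shows near 80 kDa untreated, or near 40 kDa after collagenase. Kidney may differ again, so I need my own test.

I'll inspect those regions and the predicted mouse size, then look for an N-terminal fragment. On Thursday I'll blot the dissociation medium and a hot SDS pellet extract, and compare what cells release with and without collagenase, confirming that the enzyme leaves soluble Slit2 intact.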